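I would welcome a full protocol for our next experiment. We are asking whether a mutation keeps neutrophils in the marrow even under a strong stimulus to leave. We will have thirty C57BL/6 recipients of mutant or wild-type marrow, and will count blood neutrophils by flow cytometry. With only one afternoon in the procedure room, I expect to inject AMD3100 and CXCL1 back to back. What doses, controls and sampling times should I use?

Give AMD3100 a 20-minute head start, and try that schedule in a few mice before your main afternoon. Delivered at the same time, the two agents kill reconstituted mice rapidly, and wild-type controls die too. With the delay, the animals seem entirely well, perhaps thanks to the timing itself. Different labs have had different outcomes with this pairing, which is why you need your own check.

1. Settle whether your question requires both drugs. CXCL1 by itself gives about an eightfold rise in wild-type blood neutrophils, and prior AMD3100 brings that close to double. If any mobilizing stimulus would serve, the CXCR4 antagonist KRH3955 works alone at 2.5 mg/kg intravenously, though I would not assume it is gentler or stronger.

2. For the pair, inject AMD3100 intraperitoneally at 5 mg/kg and start a timer for that mouse. At 20 minutes, inject CXCL1 intravenously at 40 µg/kg. Other gaps or the opposite order could prove just as good, but this version is a practical place to begin.

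3. Put the interval in the written protocol, with both injection times on the dosing sheet, so that nobody closes the gap when the session runs late.

4. Set up a small pilot with four groups: vehicle, AMD3100 only, CXCL1 only and the timed pair. Use the routes you intend for the main experiment, and match the animals to your cohort, since sex, strain or irradiation history could alter tolerance. Have someone watch them without a break, with approved humane endpoints in hand.

5. Count blood neutrophils before the first injection and at 1, 2 and 3 hours. Judge the benefit of the pair in wild-type recipients, as your mutant may respond poorly.

6. If the pilot mice become unwell or the pair adds nothing, change the dosing or pilot KRH3955 by itself. If they stay well and their counts top both single-agent groups, book the room and treat the cohort on the timed schedule.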